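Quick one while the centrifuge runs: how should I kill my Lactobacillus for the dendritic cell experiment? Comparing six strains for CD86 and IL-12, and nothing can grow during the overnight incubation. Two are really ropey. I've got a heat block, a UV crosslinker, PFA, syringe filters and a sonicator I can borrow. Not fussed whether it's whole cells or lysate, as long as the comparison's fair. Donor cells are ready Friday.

I'd heat-kill them and use whole cells. Heat reaches ropey clumps evenly, whereas UV is shielded by them, and sonicating and filtering would give different recoveries between strains.

Harvest all six at the same growth phase and wash twice in endotoxin-free PBS. The ropey ones pellet loosely, so use about 10,000 g for 10 to 15 minutes. Wash them all identically, since exopolysaccharide can itself alter IL-12. Disperse by pipetting and count in a chamber, because slime and chains distort OD and CFU. If they won't disperse, match by dry weight.

Adjust to about 100 million per mL and heat small, fully seated aliquots at 70°C for 30 minutes. Plate 100 µL undiluted on MRS for 48 hours and freeze the rest at -80°C. Do this by Tuesday if you can. If anything grows, give all six 95°C for 15 minutes and replate.

On Friday, use 10 bacteria per dendritic cell, adding 1 and 100 if cells allow, with medium and LPS controls. Add interferon gamma to the LPS for a reliable IL-12p70 positive, and keep penicillin and streptomycin in every well as a backstop.

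If preserving surface structures matters, use 4% PFA for 30 minutes instead, followed by three washes and the same kill check.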